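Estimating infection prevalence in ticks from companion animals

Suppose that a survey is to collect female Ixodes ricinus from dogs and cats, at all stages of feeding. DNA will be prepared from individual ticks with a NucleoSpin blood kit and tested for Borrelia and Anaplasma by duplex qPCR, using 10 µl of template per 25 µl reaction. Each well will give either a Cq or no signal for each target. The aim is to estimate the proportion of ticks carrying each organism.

The detail that matters is that tick extract makes up two-fifths of the reaction. At this proportion, an unidentified inhibitor can prevent detection altogether, even in extracts of flat ticks. Roughly a third of negative extracts can conceal a strong spike of a given target, so simply counting positives underestimates prevalence. Results differ between laboratories, and each should check its own material.

1. Screen in duplicate at 10 µl. Accept the positives, since inhibition cannot create them.
2. Select about 20 negative extracts covering both hosts and all feeding stages. A handful is too few, because strongly spiked reactions tend either to fail outright or to behave normally.
3. Add both targets to the master mix, near the loads that must be detected but high enough to amplify reliably alone.
4. Run each selected extract at 10 µl and at 2 µl, beside a spike-only control.
5. Count failures for each target separately, since one can fail while the other amplifies. Also look for Cq values later than the control's.

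A 2 µl input restores detection of a strong spike, whereas 5 µl only reduces the failures. It should not replace the first screen, however. About half of test-positive ticks yield fewer than 100 copies per 100 µl eluate, and at 10 copies, duplicate 2 µl wells detect at most a third. The larger volume catches light infections, and the smaller one uncovers masked ones.

If nothing is inhibited, keep 10 µl and continue spot checks, because zero failures in 20 still allows a rate of about 15%. If inhibition persists at 2 µl, first try further dilution or re-purification, then repeat the spike. If 2 µl clears the failures or delays, retest at that volume, without spike, every extract negative for either target. Then calculate each prevalence from the ticks positive at either volume.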